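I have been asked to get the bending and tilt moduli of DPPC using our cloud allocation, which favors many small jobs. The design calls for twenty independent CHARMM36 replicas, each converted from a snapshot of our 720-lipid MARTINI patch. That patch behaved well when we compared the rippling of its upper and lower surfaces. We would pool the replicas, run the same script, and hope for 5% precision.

A quick pooled fit would report moduli that the data cannot determine. Leaflets stop moving together near qd = 0.82 nm⁻¹ in CHARMM36 DPPC, against about 1.1 in MARTINI. Below 0.9qd, every replica offers the same two wavevector magnitudes, and I need at least four, because qd must be fitted along with both moduli. Replicas add no new wavelengths. I will request about 1,800 lipids per box, fit all three parameters to the interleaflet cross-spectrum, and budget longer runs for the slow, broad undulations.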